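Dear Mateo,

Bright QUMA-1 staining looks like proof of abundant four-stranded RNA, and in human cells the dye is indeed selective for it. Apply it to fixed malaria parasites, though, and a DNA-digesting enzyme removes much of the signal. The RNA was getting credit for another molecule's brightness.

Something similar happens when rat fat stromal cells are pushed to become myelin-forming cells. The starting cells already display several accepted markers of the destination, so counting stained cells exaggerates success. Neither test stays exclusive outside its home territory. Keep that in mind as we look at your proposal.

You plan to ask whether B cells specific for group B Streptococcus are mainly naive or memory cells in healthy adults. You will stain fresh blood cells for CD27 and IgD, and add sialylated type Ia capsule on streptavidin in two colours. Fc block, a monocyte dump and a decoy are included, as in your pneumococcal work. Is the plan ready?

You are also carrying a test into new territory and describing everything it marks. Any uninvited population will both enlarge your target and lend it its own traits. The capsule probe stands where the dye and lineage markers stood. In place of DNA or unconverted cells, you have B cells that bind several serotypes, apparently through their Siglec receptors for sialic acid. Your memory fraction could partly describe them, and I can't tell you which way that would shift it.

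So please revise it. Dumping monocytes leaves these B cells behind, and their affinity for the sugar takes them through both the decoy and two-colour gates. Put 10 µg/mL anti-Siglec-9 on the cells before the multimers, starting with 15–20 minutes on ice. Add a second serotype in another colour pair to reveal cross-reactivity. Then read CD27 and IgD only on cells with exactly the two type Ia fluorochromes.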